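Dear student,

Detergent agarose gels are meant to compare the sizes of protein aggregates. They suit long, tough polymers, but fragile assemblies fall apart and small ones separate poorly, so two vesicle samples with quite different contents can look alike. An assay that serves one form of a protein may overlook another.

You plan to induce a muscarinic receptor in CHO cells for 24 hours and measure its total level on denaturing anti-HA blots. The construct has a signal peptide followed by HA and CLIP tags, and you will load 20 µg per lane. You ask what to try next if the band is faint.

Your protein changes as it matures, and you are viewing it through one small epitope. Any form that escapes recognition is scored as missing. With similarly tagged M3 receptor in HEK293-derived cells, anti-HA can overlook the predominant mature, N-glycosylated form despite denaturation. Nobody knows why, so the gels offer only a pattern, and in CHO cells this is just a suspicion. Still, you could mistake good expression for poor.

Before raising the inducer, probe identical lysates with anti-HA and an anti-SNAP antiserum that recognises CLIP. Include parental cells and a culture given about 6 µM tunicamycin throughout induction. On the anti-SNAP/CLIP blot, the drug should replace the mature band with a faster one. Unless anti-HA reproduces that blot's pattern, use anti-SNAP/CLIP, and sum the mature and immature bands.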